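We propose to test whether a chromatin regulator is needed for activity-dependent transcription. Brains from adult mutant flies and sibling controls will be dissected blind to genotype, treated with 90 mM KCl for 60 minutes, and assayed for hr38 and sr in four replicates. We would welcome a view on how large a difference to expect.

Expect a small one at best. You are looking for the loss of a response at an endpoint established with quicker stimuli, and before a response develops, capable and incapable samples look much the same. Prion researchers face this when they end a brain-slice experiment before neurons die, leaving no damage for a drug to prevent.

Your sibling controls are like those undamaged slices. With so little induction to lose, a necessary regulator could appear dispensable.

For unknown reasons, KCl induces these genes more slowly than optogenetic or thermogenetic firing. At an hour, hr38 shifts by only about 1.3 cycles and sr by 0.6. Please add time-matched saline and freshly dissected controls for each genotype, make hr38 the primary marker, and harvest after 90 minutes of continuous KCl.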